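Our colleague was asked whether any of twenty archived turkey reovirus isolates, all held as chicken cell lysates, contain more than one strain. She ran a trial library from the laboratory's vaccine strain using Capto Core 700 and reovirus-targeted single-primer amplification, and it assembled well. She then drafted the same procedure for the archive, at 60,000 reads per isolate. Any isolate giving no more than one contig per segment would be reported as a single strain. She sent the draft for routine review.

The draft could label mixtures as single strains simply because too few viral reads were collected. The resin captures only molecules under about 700 kDa, so large host nucleic acids probably stay with the virions, and the amplification does not exclude them. Field isolates typically end up around 1–5% viral. At that level even the dominant strain may not assemble. Her trial offers little reassurance, since a culture-adapted strain can perform much better, possibly because of higher titer.

The essential correction is to remove host rRNA, which usually brings the viral share above half. She should proceed as follows.

1. Give each clarified lysate two rounds of resin and extract RNA from the unbound fraction.
2. Before reverse transcription, hybridize DNA probes covering chicken 18S, 28S and mitochondrial RNAs. Treat with RNase H, then DNase I, and finish with a bead cleanup. Adding Benzonase offers little more.
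3. Synthesize cDNA, perform the single-primer amplification and build libraries.
4. Sequence a few archive isolates first and map them to host and virus. The expected yields come from limited work in one laboratory and vary widely.
5. Set raw reads per isolate to 200 × 23,500 / (usable read length × fraction passing filters × viral fraction). With 250 bases, two-thirds passing and a provisional 10% viral, this is about 280,000. Divide the run's output by that figure and leave a margin for uneven pooling.
6. Discard host reads and assemble de novo. Confirm ten segments totaling about 23.5 kb, each near 30× or higher, because a high mean can conceal missing segments.
7. Flag oversized assemblies with divergent, well-covered contigs for the same segments. These may need deeper sequencing or plaque purification.

A rare second strain can still escape at this depth, so a negative report should say that no mixture was detected and give the coverage achieved.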